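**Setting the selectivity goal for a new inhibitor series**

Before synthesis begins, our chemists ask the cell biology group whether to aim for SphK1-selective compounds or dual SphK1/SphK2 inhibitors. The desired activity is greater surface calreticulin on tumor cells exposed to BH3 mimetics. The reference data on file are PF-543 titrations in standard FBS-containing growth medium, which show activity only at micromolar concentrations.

1. Defer the choice, because serum's sphingosine-1-phosphate (S1P) may bypass blocked SphK1 and make dual inhibition look necessary.
2. Rinse cells and repeat the titration in 5% delipidated FBS to reduce that supply. Include ordinary FBS for comparison.
3. Keep the mimetics submaximal so enhancement remains visible.
4. Divide combination signals by mimetics-only signals within each medium, since baselines can differ.
5. Keep selective compounds in contention if 100 nM works, because that dose spares SphK2.
6. Add back albumin-bound S1P before committing, because masking is unproven and activity may fade in S1P-rich conditions in vivo.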